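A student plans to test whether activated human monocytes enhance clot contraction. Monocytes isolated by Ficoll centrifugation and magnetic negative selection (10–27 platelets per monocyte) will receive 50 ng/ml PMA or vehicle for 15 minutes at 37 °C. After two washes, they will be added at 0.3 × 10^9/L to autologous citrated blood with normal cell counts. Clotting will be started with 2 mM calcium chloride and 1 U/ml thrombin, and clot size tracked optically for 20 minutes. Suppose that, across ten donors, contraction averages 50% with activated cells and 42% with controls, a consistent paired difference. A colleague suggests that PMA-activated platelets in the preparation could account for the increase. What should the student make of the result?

Platelets generate the force of contraction and PMA does activate them, so the question is how many are being added. At 10–27 per monocyte, 0.3 × 10^9 monocytes/L bring about 3–8 × 10^9 platelets/L. Normal blood already holds roughly 250 × 10^9/L, so this is an addition of about 1–3%, and the control receives the same number.

The only difference between those platelets is their earlier exposure to PMA. That gives them little advantage, because 1 U/ml thrombin strongly activates platelets throughout both samples. Preactivating such a small fraction could not plausibly raise contraction from 42% to 50%, a relative gain of nearly a fifth. The two washes also leave little free PMA to act on the blood's own platelets.

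The student can reasonably conclude that PMA-activated monocytes enhance clot contraction under these conditions, by about 8 percentage points compared with vehicle-treated monocytes.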